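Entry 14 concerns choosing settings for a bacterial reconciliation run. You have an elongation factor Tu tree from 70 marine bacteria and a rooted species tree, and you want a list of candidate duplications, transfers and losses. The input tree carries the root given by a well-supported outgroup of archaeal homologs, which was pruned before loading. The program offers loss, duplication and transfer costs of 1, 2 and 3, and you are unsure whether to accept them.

Accept the defaults as your starting point. Special handling is needed when reconciliation must choose the root. In that task a transfer cost of 5 works better than 3, and heavy transfer or tree error makes minimal ancestor deviation rooting the safer choice. Here the outgroup has already supplied the root, so the program has no opportunity to pull it toward a tip. A cost that improves rooting is not known to improve event lists.

1. Confirm that pruning preserved the root and that every leaf matches a species name.
2. Select the mode for rooted input, with automatic rerooting switched off.
3. Run the reconciliation, minimizing losses + 2 × duplications + 3 × transfers.
4. Sample equally optimal histories and record how often each event appears.
5. Compare each proposed transfer with the support for the branches that imply it, since weak branches can create false events.

Report the costs and the source of the root. As in any reconciliation, repeat with nearby costs and label events that disappear as tentative.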